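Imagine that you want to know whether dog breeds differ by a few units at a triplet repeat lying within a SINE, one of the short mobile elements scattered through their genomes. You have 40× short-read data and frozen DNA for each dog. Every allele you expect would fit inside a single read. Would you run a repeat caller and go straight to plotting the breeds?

Test the calls first. At the human Alu-embedded FXN repeat, callers can miss longer normal alleles that fit within a read. Your dogs might share that problem. Size 12–24 by calibrated capillary analysis, including likely long-allele carriers and apparent homozygotes. With matching repeat boundaries, score missed alleles and signed errors. Correct any constant offset and confirm it in other dogs. If precision is adequate, keep the short reads. If alleles vanish or errors are erratic, sequence deep long-read amplicons from every dog, using one basecalling model and independently sizing a subset.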